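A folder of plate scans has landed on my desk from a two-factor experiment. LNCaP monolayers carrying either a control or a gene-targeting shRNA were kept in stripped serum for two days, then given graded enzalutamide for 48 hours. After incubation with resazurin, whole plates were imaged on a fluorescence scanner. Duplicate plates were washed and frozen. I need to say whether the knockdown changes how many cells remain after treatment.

What does a bright well mean here? The scanner sees cell number multiplied by reduction per cell. Enzalutamide can increase that second factor in deprived monolayers, so I anticipate wells brighter than vehicle even with unchanged or slightly lower DNA and ATP. If the knockdown merely blunted that increase, I could wrongly announce that it sensitises cells. Empty wells with drug and dye would look fine throughout.

The frozen plates matter most, then. I will assay their DNA at every dose, remove background from both readouts, and divide by each shRNA's own stripped-serum vehicle. I will test the knockdown-by-drug interaction on log DNA.

After checking that the scans are in the linear range, I will compute R, the fluorescence fold change over the DNA fold change, separately for each arm. Brightness inflates cell number by 100 × (R − 1) percent. I cannot borrow a correction factor, since the evidence is narrow and these modified cells may differ. For the independent repeats, I will request fresh ATP wells and morphology checks too.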